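A lone leg may be the only trace of a scabies mite on a slide. I read that scraping blades cut mites apart, and that readers looking for whole mites, eggs and pellets can dismiss the pieces as debris.

My other reading concerns zebrafish egg sugars. An enzyme used to reveal terminal galactose fails when that galactose sits on another one, so the chain is scored as lacking it. In both cases the search image is narrower than the thing sought.

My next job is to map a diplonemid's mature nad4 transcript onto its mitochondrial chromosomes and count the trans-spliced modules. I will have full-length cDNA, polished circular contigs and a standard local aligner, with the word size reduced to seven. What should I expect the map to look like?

I too have one criterion of recognition for material that comes in several forms, so unfamiliar forms may register as nothing. My aligner is the slide reader, unchanged sequence is the whole mite, and rewritten sequence is the debris. I expect solid blocks, perhaps separated by short orphans that would tempt me to overcount.

Diplonemids often concentrate A-to-I and C-to-U edits at module ends, and even small search words can miss these clusters. Before calling any orphan a mini-module, I will lay it against the DNA just after the upstream block and just before the downstream block, allowing those two changes, which cDNA shows as G and T. Either neighbour, or both, may claim it, leaving the count unchanged.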